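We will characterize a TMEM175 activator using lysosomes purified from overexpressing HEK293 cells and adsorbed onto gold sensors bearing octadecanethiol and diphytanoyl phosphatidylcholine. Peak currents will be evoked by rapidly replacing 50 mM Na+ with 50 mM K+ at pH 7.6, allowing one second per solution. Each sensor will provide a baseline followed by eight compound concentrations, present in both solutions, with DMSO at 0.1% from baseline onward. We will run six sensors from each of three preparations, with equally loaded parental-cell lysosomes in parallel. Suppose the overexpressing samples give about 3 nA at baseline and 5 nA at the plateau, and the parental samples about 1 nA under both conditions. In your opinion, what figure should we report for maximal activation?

The peak current combines flux through the overexpressed channel with a background from native conductances and the Na+/K+ exchange itself. DMSO could alter that background, but it is present at 0.1% in both solutions from baseline onward, so it creates no solvent jump and no difference between baseline and plateau. The parental signal also stays at 1 nA, which argues against a compound effect on the background.

With equal loading, that 1 nA can be subtracted from both readings, leaving 2 nA at baseline and 4 nA at the plateau. The raw ratio of 1.67 would understate the effect. Report maximal activation as about 2-fold, or 100% above baseline, after parental subtraction.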